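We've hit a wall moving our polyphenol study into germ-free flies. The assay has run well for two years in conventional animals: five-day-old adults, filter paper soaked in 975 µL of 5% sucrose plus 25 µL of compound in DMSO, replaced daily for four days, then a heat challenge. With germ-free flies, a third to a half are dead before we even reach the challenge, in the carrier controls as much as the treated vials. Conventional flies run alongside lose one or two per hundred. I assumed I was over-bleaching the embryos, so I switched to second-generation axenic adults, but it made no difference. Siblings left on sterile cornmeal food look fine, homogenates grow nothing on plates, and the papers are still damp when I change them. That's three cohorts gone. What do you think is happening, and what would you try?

My best bet is the DMSO. Your mix is 2.5%, which can by itself kill germ-free adults within days even when conventional flies tolerate it. That would explain why your carrier controls die too. Next likeliest is that they cope poorly on sucrose alone, without microbes supplying nutrients. The healthy siblings escape both stresses.

Run three vials of 20 germ-free flies per condition for four days, with conventional flies alongside:

- Use sucrose with 2.5% DMSO to reproduce the deaths.
- Use sucrose alone, where survival implicates DMSO.
- Use sucrose with 0.25% DMSO to test the fix. Go lower if survival falls short of sucrose alone.

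If DMSO is responsible, use 2.5 µL of tenfold stock per mL, solubility permitting. If sucrose alone kills, add 2% sterile yeast extract or dose in sterile cornmeal food, still keeping the DMSO low. Apply any change to both groups, and recheck the heat challenge, since baseline tolerance may shift.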